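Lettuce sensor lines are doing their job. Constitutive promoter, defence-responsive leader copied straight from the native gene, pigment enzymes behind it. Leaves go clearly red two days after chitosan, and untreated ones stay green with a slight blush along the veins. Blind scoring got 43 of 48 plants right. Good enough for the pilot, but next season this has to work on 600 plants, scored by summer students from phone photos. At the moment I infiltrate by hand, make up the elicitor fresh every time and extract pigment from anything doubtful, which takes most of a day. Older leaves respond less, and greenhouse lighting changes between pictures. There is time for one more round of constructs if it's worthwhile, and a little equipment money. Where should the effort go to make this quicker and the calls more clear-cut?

Put the effort into imaging and consistent treatment, and keep the current lines. You already get about 90% right despite variable lighting and leaf age, and new lines would need validating all over again.

1. Spend the money on a light-excluding photo box with diffuse LEDs and one mounted phone. Lock exposure and white balance, and include a colour card and QR plant label in every frame.

2. Standardise the leaf. Tag the youngest fully expanded one on plants of the same age, treat at the same time of day, and photograph it before treatment and at 48 hours. Check whether your five errors were old leaves or vein blush.

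3. Let software make the call. An ImageJ or PlantCV script can measure the change in redness (a* in Lab colour) between the veins, avoiding the blush. Set positive, negative and retest ranges on known plants, then validate them blind on a separate batch.

4. Make one batch of elicitor. Dissolve a single lot of chitosan at 10 mg/mL in dilute acetic acid and freeze aliquots, checking once against fresh material. Keep the working solution near pH 5.5 to 5.8, since it precipitates towards neutrality.

5. Try spraying at 0.1, 0.5 and 1 mg/mL with about 0.02% Silwet L-77, alongside hand infiltration and vehicle controls. If spraying is patchy, try dipping, then batch vacuum infiltration of young plants. One marked syringe spot per leaf is the fallback.

6. Replace routine extraction with another photo at 72 hours. For the few still doubtful, soak equal-sized leaf discs and read the extracts together in a plate.

Rehearse on about 60 plants with a novice scorer, then run batches of around 100, each with treated and mock controls. Use the construct round only if those groups still overlap. In that case, screen your other independent lines first, then try a defence-inducible promoter with the same leader, so that both transcription and translation depend on elicitation.

If blush causes the overlap and your leader switches between two closely spaced start codons, also try making the first an out-of-frame decoy with both a strong Kozak context and about 15 extra bases before the second. This catches more ribosomes at rest, whereas context or spacing alone can still leak. It may not suit your leader, especially if it relies on upstream reading frames or hairpins, so check that chitosan still gives full colour.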